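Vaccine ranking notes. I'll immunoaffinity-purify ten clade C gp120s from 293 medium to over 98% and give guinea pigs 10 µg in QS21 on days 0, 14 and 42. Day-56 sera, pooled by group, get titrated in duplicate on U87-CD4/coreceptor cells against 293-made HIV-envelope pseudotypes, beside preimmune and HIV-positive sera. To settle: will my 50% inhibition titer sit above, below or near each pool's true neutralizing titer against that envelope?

Because your immunogen and pseudotypes both come from 293 cells, antibodies to contaminants could bind host proteins on the virions and inflate the titer, and preimmune serum wouldn't reveal that. At over 98% purity, though, each dose contains under 200 ng of contaminants against about 10 µg of gp120. That is probably spread over many medium, secreted and cytosolic proteins, leaving roughly nanograms or less of any one virion surface protein. QS21 can make such traces immunogenic, but the antibodies must also block entry, which is inefficient without active complement. This is a serious problem with cell or particle immunogens. Here I'd expect it to matter, if at all, only at the lowest dilutions.

The opposite risk is that virions and shed gp120 soak up antibody and depress the titer. Roughly 100 µg/mL of anti-gp120 IgG gives 7 nM at 1:100 and 0.7 nM at 1:1,000. An inoculum of roughly 10^8 to 10^9 particles per mL, with a few dozen gp120s each, supplies only 5 to 50 pM. Even allowing several times more for shed protein, antibody generally stays in excess. Depletion would become plausible mainly at very high titers with a heavy inoculum.

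Your 50% titer should therefore sit near each pool's true neutralizing titer in this assay, within the usual two- to threefold variation. Expect clear titers against sensitive envelopes and low or undetectable ones against most resistant primary envelopes, which is a real limitation of monomeric gp120. Heat-inactivate the sera, and run the day-56 pools against a 293-made pseudotype bearing an unrelated envelope, such as amphotropic MLV, so you can tell whether marginal titers around 1:20 to 1:50 deserve a place in the ranking.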